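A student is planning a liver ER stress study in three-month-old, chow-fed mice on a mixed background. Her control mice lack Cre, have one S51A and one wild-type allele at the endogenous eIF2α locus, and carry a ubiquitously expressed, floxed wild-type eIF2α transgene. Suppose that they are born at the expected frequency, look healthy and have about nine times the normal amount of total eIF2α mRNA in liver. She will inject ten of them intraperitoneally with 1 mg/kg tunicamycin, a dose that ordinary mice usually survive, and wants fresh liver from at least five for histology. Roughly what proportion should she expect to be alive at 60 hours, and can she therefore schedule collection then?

I need to know whether these controls differ from ordinary mice in a way that only shows under stress. Normal birth frequency and appearance are reassuring, but surviving tunicamycin depends on phosphorylating enough eIF2α to slow translation, and an unchallenged life tests that only weakly.

The S51A allele makes protein that cannot be phosphorylated at the regulatory site. Still, one wild-type allele generally supports an adequate acute response, and these animals have no high-fat diet adding to the load. Without Cre, the transgene stays intact and supplies more wild-type protein, which should dilute the mutant share of the eIF2 pool.

The ninefold mRNA gives me more pause, because transgenic littermates could share a weakness that comparisons within the colony would miss. Could excess eIF2α leave so much unphosphorylated factor that translation carries on? The subunit works within a heterotrimer, so the beta and gamma subunits limit functional eIF2, and surplus alpha is likely to be largely degraded. Phosphorylated eIF2 also acts by inhibiting the scarcer eIF2B, so only part of the pool needs modifying. Nine times the message therefore doesn't imply nine times the active factor, and I see no strong reason for the brake to fail.

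That leaves ordinary tunicamycin toxicity. At this dose I expect weight loss, fatty liver and some kidney injury by 60 hours, with the mixed background adding variation, but usually not death. She needs only half the group. Even if true survival were 70 percent, at least five of ten would remain about 95 percent of the time.

She should expect roughly nine of the ten to be alive at 60 hours and can schedule collection then. I am fairly confident she will have at least five fresh livers, although the survival figure is inferred from the genotype and dose.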